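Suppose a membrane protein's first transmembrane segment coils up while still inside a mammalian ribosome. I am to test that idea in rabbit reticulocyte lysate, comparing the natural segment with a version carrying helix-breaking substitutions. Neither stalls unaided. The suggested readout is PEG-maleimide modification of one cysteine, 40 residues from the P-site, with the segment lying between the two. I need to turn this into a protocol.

One cysteine would leave me assuming that both chains label equally well when exposed. For E. coli SecM in cell extract, that assumption fails. Labelling outside the tunnel settles at a different level for different constructs, and an extended chain can reach only about half the level of a compact one, reversing the apparent order. I don't know whether my chains do this in reticulocyte lysate, so measuring their plateaus comes first.

To hold them at the same point, I will truncate every mRNA at the intended stall site, leaving no stop codon. I will isolate the complexes, give them two hours on ice with 1 mM of 5 kDa PEG-maleimide, and stop the reaction with 100 mM DTT for ten minutes. My readout is the shifted band's share of the total nascent-chain signal.

The first run will have positions 45 and 40 for both chains, together in triplicate, plus a cysteine-free sample. Those distances come from SecM, so I will keep moving outward if labelling is still increasing. Known compact and extended references will let me recalibrate where the exit lies in this system.

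If everything sits near background, I will troubleshoot the reaction. If the plateaus coincide well above it, I can compare raw fractions near the exit, with less labelling meaning more compaction. If they differ by more than the replicates do, I will have detected a mismatch without learning its cause, and I will need full profiles.

For those, I will start with single cysteines at 45, 40, 35, 30, 25 and 20, shifting the range as the references require. On each profile I will mark where labelling plunges and stays down, initially using the conventional cut-off of half that chain's plateau. I will score the natural segment as more compact if its plunge comes further from the P-site.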